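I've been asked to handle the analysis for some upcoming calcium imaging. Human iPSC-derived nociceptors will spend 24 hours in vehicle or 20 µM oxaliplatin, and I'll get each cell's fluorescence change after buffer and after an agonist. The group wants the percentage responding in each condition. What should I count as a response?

I can't rely on buffer mean + 3 SD alone. In at least one line, this treatment makes some neurons respond to buffer itself, lifting that cutoff over any smaller agonist signals. A cap is workable, though how many true responders it rescues is unsettled. For TRPV1, we could instead silence the buffer responses with 3 µM tetrodotoxin.

I'll fix a ceiling beforehand, above untreated buffer noise and below clear agonist responses. Wherever real transients push a well's cutoff past it, I'll use the ceiling, report buffer responders separately and compare treatments with and without them.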